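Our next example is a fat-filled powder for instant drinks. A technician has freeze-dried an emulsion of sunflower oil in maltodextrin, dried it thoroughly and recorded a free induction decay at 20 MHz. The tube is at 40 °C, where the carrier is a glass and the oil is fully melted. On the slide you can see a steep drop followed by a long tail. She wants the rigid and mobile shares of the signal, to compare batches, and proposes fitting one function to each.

Should we let her? Recall when that approach misleads us. In crystallised fat, α and β/β′ both decay within tens of microseconds. If we give each a single function, the α Gaussian can absorb whatever the β/β′ function fails to describe, and we report crystals that are not there. To divide those solids, we would add a CPMG echo train and fit distributions with restricted ranges, keeping the α window narrow.

Now look at her conditions. The oil is fully melted, so this tube contains no fat crystals to divide. She has one rigid class and one mobile class, and their decay times are far apart.

So she should go ahead. She fits S·exp[−½(t/T)²] + L·exp(−t/TL) to roughly the first 100 µs, multiplying the rigid term by sin(At)/(At) if the glass shows a small oscillation. The mobile share is L/(S + L), and the rigid share is the remainder. She inspects the residuals and runs replicate tubes as usual. These are shares of proton signal, so she would need a calibration to quote oil by mass.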